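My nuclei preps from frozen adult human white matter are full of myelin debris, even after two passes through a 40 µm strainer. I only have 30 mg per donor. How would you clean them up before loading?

I'd use a small iodixanol cushion, since myelin passes through strainers but floats on density gradients. Practise on spare tissue first.

1. Dounce in 1 ml cold lysis buffer, filter once and spin at 500 g for 5 minutes. Keep everything at 4°C with 0.2 U/µl RNase inhibitor.
2. Resuspend in 400 µl buffer and mix with 400 µl of 50% iodixanol.
3. Layer over 600 µl of 29% iodixanol in a BSA-coated 2 ml tube.
4. Spin at about 10,000 g for 20 minutes, ideally in a swinging bucket.
5. Remove the myelin completely, change tips, then remove the remaining liquid. The pellet may be invisible, so leave 50 µl.
6. Wash once in PBS with 1% BSA and count with DAPI.

If debris persists, sort DAPI-positive nuclei or use myelin removal beads, though both cost yield.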